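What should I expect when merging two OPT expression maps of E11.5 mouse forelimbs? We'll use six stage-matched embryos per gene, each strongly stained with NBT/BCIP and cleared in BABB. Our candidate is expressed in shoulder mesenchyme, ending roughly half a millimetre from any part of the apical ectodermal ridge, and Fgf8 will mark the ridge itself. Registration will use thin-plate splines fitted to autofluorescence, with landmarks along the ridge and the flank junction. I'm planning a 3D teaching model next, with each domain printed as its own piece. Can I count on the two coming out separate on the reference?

The domains will stay separate unless staining, imaging and registration together close a gap of about 500 micrometres, which is a large fraction of an E11.5 forelimb bud.

The first concern is that NBT/BCIP absorbs light as well as marking expression. A strong deposit blocks both excitation and emitted autofluorescence, so the ridge may look dim or missing in the anatomical channel of the Fgf8 embryos, exactly where landmarks are needed. Those landmarks could be placed slightly too deep, shifting the mapped ridge. However, the ridge is only tens of micrometres thick, and the likely error is of that order. Shoulder staining could similarly obscure part of the flank junction, but the surrounding body contour still locates it. With landmarks anchoring both ends of the bud, the spline would need a gross mismatch to drag one domain into the other.

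BABB shrinks tissue and can leach the precipitate during prolonged exposure. Shrinkage affects both sets of embryos similarly and is largely absorbed by registration, while fading tends to make domains smaller. Strong staining, optical blur and averaging across six embryos will broaden the edges, but probably by tens of micrometres each. Since the stated distance applies to every part of the ridge, its anterior and posterior ends offer no narrower gap to bridge.

The two domains are therefore very likely to come out separate on the reference, with a thin distal Fgf8 arc and a proximal shoulder patch. The merge can go ahead as planned, and each domain can be printed as its own piece.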